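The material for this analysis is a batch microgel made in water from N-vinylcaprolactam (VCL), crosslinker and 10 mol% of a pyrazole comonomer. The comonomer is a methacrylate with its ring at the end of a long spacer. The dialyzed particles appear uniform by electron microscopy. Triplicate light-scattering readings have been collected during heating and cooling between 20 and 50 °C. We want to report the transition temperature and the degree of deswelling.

Curves of this kind arise because poly(VCL) segments release water on warming, so the particles contract and diffuse faster. That requires VCL to have entered the particles. It can be excluded in batch synthesis when a fast comonomer carries hydrophobic groups close to the backbone, as short-spacer pyrazole methacrylamides do. Our comonomer is a long-spacer methacrylate, at a loading where composition is expected to follow feed. The standard analysis therefore applies, and the synthesis needs no change.

We will average the hydrodynamic diameters at each temperature and fit a sigmoid to the heating curve. Its inflection point will be reported as the transition temperature. The volume swelling ratio will be the diameter at 20 °C divided by the diameter at 50 °C, with that quotient cubed. Measurement uncertainty will come from the replicate readings.

The cooling curve will be fitted separately to assess reversibility. As in any sizing ramp, readings where diameter and polydispersity climb together will be flagged as possible aggregation before fitting.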